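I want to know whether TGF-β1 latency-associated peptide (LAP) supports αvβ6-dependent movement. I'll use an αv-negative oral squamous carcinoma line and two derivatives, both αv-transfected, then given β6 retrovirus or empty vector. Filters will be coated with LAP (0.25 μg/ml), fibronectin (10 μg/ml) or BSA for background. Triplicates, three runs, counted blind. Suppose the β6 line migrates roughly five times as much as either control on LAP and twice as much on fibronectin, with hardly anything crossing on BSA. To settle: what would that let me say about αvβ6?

Coated-filter assays were developed around large matrix proteins such as fibronectin. They rely on the protein sticking to the filter, keeping its binding site exposed and acting mainly as a foothold. LAP is smaller and you are using fortyfold less by mass, so poor coating is worth considering. However, its RGD motif sits on an accessible loop that αvβ6 binds tightly, and a failed coat would look like BSA. Your supposed result would itself show that enough functional LAP was there.

LAP also differs from an ordinary matrix protein in holding TGF-β1 latent, so you might wonder about a growth factor effect. But LAP alone supplies no mature TGF-β1, and you aren't adding any as an attractant. Capture of a little cell-derived cytokine by a sparse coat is unlikely to create a fivefold difference.

The other question is whether gene transfer changed other integrins. Restoring αv can bring αvβ5 to the surface, and β6 may then compete for that αv. Your empty-vector line shares the αv transfection and retroviral handling, yet behaves like the parent on LAP, so those steps explain little. An alternative would need a large increase in another LAP receptor, or in general motility, confined to the β6 line. The first is unlikely, and the second would not readily give fivefold on LAP but only twofold on fibronectin. That pattern fits αvβ6 well, since it binds both ligands, while the controls can already use β1 integrins on fibronectin.

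You could say that immobilised LAP supports αvβ6-dependent migration in these cells, and that αvβ6 expression also enhances migration on fibronectin. The fold changes don't establish that LAP is the better substrate, because the baselines and coatings differ. An αvβ6-blocking antibody would confirm that direct ligand binding is responsible, and I would expect it to bring migration on LAP down towards control levels.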